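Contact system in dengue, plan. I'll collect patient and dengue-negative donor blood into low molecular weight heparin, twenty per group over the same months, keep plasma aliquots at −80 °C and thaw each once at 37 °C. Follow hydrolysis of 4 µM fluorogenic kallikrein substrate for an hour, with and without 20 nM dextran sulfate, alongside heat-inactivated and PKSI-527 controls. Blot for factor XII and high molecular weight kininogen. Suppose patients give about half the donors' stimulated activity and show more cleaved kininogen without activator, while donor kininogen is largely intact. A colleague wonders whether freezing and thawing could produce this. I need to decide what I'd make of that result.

Plasma can undergo contact activation in the cold, mainly while it sits liquid near 0 to 4 °C, where C1 inhibitor works poorly. Storage at −80 °C and a single thaw at 37 °C leave little time for that. Both groups also share the anticoagulant, storage period and handling, so general freezing damage would show in the donors too. Their kininogen is largely intact and their plasma responds well to dextran sulfate. Freezing would have to act selectively on patient plasma, enough to halve its activity, which is implausible with this handling.

Kininogen cleaved without added activator points to earlier kallikrein activity. The weaker stimulated response fits with less remaining to activate, provided PKSI-527 and heat inactivation suppress the signal as expected. Lower factor XII or its cleavage fragments on the blot would strengthen that reading.

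I would take the result as good evidence that the contact system is activated in these dengue patients, with partial consumption the likely reason for the reduced kallikrein reserve. Freezing and thawing does not explain it.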